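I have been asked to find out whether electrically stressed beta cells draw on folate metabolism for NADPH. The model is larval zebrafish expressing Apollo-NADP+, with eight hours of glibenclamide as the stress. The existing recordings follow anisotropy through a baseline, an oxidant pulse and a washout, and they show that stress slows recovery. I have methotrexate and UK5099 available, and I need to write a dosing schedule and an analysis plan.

My first instinct is to add both drugs together, but that invites a false negative. Prolonged methotrexate can inhibit NAD kinase as well as folate cycling, and may prevent stress from building the extra NADP+ that would reveal the block. Shortening everything won't help, since the adaptation may need those hours.

So I will give 20 µM glibenclamide for eight hours and add 50 µM methotrexate or vehicle at hour seven, staggering the fish. I also need eight-hour co-treatment, unstressed controls and a final hour of 200 µM UK5099 to show that I can detect slowing. Each group gets 10 to 15 fish.

I'll record five minutes of baseline, five in 10 mM diamide and ten of washout, fitting each phase separately without forcing a return to baseline. My key readout is the anisotropy difference r(20 min) − r(5 min). Late methotrexate should make it negative while leaving the time to half of each fish's own recovery similar to vehicle. The kinase explanation is only inferred, so I must measure NADP pools before claiming it.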